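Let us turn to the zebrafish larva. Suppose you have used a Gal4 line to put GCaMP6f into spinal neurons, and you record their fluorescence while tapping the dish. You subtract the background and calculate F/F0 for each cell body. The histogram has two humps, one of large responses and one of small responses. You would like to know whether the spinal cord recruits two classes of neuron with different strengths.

First, plot each neuron's peak ratio against its background-subtracted resting brightness, using identical settings and comparable depths. You are asking whether the small responders are also the faintest cells.

Why should that matter after normalizing? Your denominator includes the cell's own glow, A, along with resting indicator light, G. For a true fold change R, you expect to measure 1 + (R − 1) × G/(G + A). Let the indicator provide a quarter of the resting light, and a fivefold response looks like a doubling.

Next, compare time to peak and half-width. Faint, noisy cells with ordinary timing should make you suspect weak expression. Stain for GFP, and present the brightness groups separately. If baselines match or timing differs, physiology deserves testing.

This warning comes from mouse chromaffin cells, where TH-Cre can label unevenly even with a Rosa26 reporter, and Sox10-Cre is the more uniform choice. The evidence there is limited and the autofluorescence mechanism is untested, so inspect your own line across several larvae before naming a new class of neuron.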